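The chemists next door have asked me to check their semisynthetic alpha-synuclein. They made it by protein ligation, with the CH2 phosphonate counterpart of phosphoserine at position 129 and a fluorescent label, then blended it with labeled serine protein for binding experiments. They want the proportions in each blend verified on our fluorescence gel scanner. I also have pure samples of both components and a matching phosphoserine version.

Neither ligation nor scanning changes how the residue behaves in a Phos-tag gel. From pKa alone I would expect a tiny shift needing hours to develop, yet this phosphonate can trail well behind even phosphoserine. Waiting for phosphoserine to clear serine risks smearing the fluorescence I need to integrate. I'll switch off once the phosphonate stands apart as a narrow band, leave the other two unresolved, scan the whole gel, and divide the top signal by the sum of both bands. With so little precedent, I'll confirm order and timing on the pure samples first.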